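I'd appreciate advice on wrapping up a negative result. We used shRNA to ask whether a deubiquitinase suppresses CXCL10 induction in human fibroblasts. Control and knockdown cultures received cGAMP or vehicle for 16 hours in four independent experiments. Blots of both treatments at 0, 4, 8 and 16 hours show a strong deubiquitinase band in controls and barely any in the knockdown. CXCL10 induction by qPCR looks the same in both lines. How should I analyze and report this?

You can use the standard analysis. A negative shRNA result becomes doubtful when depletion was established only before treatment, since a stimulus can bring the target back during the assay. Your blots cover stimulated cells through to harvest, and the protein stays depleted. Recovery therefore does not explain your result.

Subtract the reference Cq from the CXCL10 Cq for each sample. Fit these ΔCq values with terms for line, treatment and their interaction, using experiment as a block. The interaction estimates how much knockdown changes induction, so give its confidence interval. Plot the four groups relative to vehicle-treated controls and place the blots alongside.

Provided the interval is reasonably narrow, write that sustained depletion did not detectably alter CXCL10 induction after 16 hours of cGAMP at this dose. Keep the claim to those conditions. The enzyme may have no role, although a redundant enzyme, a bypass route or a saturated response could give the same picture. If your dose sits on the response plateau, a lower one is the most useful follow-up.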